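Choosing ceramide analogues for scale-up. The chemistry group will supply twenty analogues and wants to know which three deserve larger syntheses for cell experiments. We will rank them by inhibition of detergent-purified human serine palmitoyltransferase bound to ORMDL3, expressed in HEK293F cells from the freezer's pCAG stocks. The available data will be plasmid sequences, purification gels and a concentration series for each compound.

1. Read the sequence immediately upstream of the ORMDL3 start codon before ranking anything. A correct coding region is insufficient. One 14-nucleotide cloning remnant yields mostly protein that appears N-terminally shortened. It assembles normally, but the purified complex ignores ceramide, so good analogues could be discarded as inactive.
2. Reclone through a restriction site that excludes all of that remnant. This restores full-length protein and inhibition, although whether the shortening reflects internal initiation or proteolysis is unsettled.
3. Preserve asparagine 2, because replacing it with alanine nearly abolishes inhibition.
4. Run old and new products beside a 16-residue N-terminal truncation, on a gel that resolves the two controls. This exposes shortened protein. Identify the N-terminus of any persistent lower band by mass spectrometry.
5. Assay both products with and without saturating C6-ceramide, since gels can miss single-residue changes. Expect a little over half the activity to disappear in a properly regulated complex.
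6. Rank the analogues using only full-length, ceramide-responsive material, and choose the three for synthesis from those curves.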